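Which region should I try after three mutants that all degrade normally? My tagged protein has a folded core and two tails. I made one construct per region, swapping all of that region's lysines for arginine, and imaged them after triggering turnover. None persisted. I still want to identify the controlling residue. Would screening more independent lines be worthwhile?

Best answer: Your core construct carries many substitutions within a single fold. Together they can conceal the stabilization that one would produce alone, and extra lines would simply repeat that bias.

Rank the lysines by reported ubiquitination, keeping the core in contention. Build single mutants of the leaders, plus one small combination with as few core changes as possible. Quantify each beside wild type before triggering turnover. Faintness makes a negative result particularly doubtful, but ordinary brightness cannot validate it.

This effect is thinly documented. A core single that persists would demonstrate it in your protein.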